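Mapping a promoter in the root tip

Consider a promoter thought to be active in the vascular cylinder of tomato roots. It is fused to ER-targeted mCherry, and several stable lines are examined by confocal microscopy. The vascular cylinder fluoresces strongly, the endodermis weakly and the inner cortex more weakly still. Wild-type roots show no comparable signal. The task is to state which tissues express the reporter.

Listing every fluorescent tissue may overstate the domain. Part of the product can remain outside the ER as free mCherry and spread through plasmodesmata. The resulting halo recurs in independent lines and is absent from the wild type, exactly as true expression would be.

Examine the weak layers individually at high magnification, adjusting exposure to suit them and taking thin sections through their nuclei. **Look for whether the nucleus is dark or filled.** A dark nucleus ringed by a fluorescent network indicates ER protein and supports expression, unless the protein was inherited through division. Fluorescence throughout the nucleus and cytoplasm indicates free protein. If this weakens with distance from the vascular cylinder, report probable movement, while noting that slight expression is not excluded. Haze unrelated to cell outlines suggests optical spillover.

Confirm the boundary by RNA in situ hybridization, or with ER-targeted YFP from the same promoter at similar sensitivity. Evidence for the halo comes from Arabidopsis roots and its size is unmeasured, so check for it in tomato before assuming it.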